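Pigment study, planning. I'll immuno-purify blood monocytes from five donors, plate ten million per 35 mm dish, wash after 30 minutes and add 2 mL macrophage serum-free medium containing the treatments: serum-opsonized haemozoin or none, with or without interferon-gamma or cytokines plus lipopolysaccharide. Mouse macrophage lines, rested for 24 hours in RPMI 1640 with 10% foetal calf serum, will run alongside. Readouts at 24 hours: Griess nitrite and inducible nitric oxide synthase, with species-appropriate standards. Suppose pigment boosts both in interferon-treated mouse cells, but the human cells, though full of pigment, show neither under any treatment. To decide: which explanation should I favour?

I am comparing more than species here, because the human cells are also crowded, serum-free and freshly plated. Could that erase a response? Roughly a million cells per square centimetre is dense and could reduce their fitness, but it would also concentrate any nitrite produced. Macrophage medium supplies arginine and supports activation, fresh monocytes respond readily to lipopolysaccharide, and their pigment uptake shows that they were functional at least initially. These conditions might shrink a response, but are unlikely to abolish both enzyme and product under every treatment.

I also wonder whether pigment could disturb the Griess reading. That would not explain the missing enzyme or the negative pigment-free wells, and the mouse cells give a signal despite containing pigment.

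Meanwhile, human monocytes are well known to induce little or no nitric oxide synthase with stimuli that work strongly in mouse macrophages, reflecting different regulation of the gene.

I would favour an intrinsic difference: haemozoin amplifies an interferon-driven pathway in mouse macrophages that human blood monocytes do not readily switch on. Viability and TNF release at 24 hours would confirm that the cells stayed responsive. I would limit the conclusion to cultured monocytes, since human tissue macrophages may behave differently.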